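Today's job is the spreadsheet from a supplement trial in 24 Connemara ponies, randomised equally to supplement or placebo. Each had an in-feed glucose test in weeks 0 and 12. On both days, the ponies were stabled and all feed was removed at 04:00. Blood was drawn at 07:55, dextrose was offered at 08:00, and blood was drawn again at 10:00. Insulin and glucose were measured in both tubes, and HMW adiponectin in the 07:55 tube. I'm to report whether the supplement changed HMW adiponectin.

With a glucose test involved, I want to know which blood went into the adiponectin assay. Trouble arises when it is taken after the dextrose, which can raise the HMW form by a fifth to a half within two hours and pass for a supplement effect.

Here it came from the 07:55 draw, five minutes ahead of the meal and nearly four hours after feed was removed. The routine was the same in both weeks. These are comparable resting concentrations, and the test meal cannot have affected them, so the ordinary analysis is right.

I'll subtract week 0 from week 12 for each pony and plot the changes by group. If they look reasonably normal, I'll compare supplement with placebo using Welch's t-test. If the concentrations are strongly skewed, I'll work with changes in their logarithms and express the result as a ratio.

My report will give the between-group effect and its 95% confidence interval, with the collection schedule in the methods. I can use the spreadsheet as supplied.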